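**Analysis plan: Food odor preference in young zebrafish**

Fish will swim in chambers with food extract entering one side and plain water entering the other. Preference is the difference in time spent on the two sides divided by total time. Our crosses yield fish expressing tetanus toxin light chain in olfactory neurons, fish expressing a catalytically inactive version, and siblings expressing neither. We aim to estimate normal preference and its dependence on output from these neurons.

Normal preference will be estimated from non-expressing siblings (B), tested alongside inactive-toxin (I) and active-toxin (T) fish. In flies, inactive toxin can itself reduce attraction to an intermediate level, so we will treat I as a possible underestimate. Whether this happens in our fish is unknown, and B − I will test it.

We will report that difference, the total deficit (B − T) and the additional loss from synaptic block (I − T, assuming comparable expression), all with Tukey confidence intervals. B will remain the reference even if B − I is nonsignificant.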